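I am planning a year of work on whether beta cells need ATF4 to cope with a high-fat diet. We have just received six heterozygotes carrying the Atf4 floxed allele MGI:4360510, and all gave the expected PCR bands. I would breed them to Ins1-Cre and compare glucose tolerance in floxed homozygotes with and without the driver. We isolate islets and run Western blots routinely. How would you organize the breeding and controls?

Most people would use Cre-negative homozygotes as the normal baseline, but with this allele they are probably ATF4-deficient already. It has been described as a null without Cre, because the loxP cassette disrupts the splice donor following exon 1. Your groups could have identical glucose curves even if beta cells depend on ATF4. The description covers one colony and includes no islet protein data, so give your stock the following test before committing the year.

1. Find out whether the supplier has compared Cre-negative homozygotes with wild types, and search the methods of papers using the line for problems.
2. Sequence through each insertion now. Align the reads to wild-type Atf4 and inspect every nearby splice site, whether or not the exon is coding. Do not assume that excising the selection cassette would restore a damaged site.
3. Mate your heterozygotes to each other, leaving Cre out. Test whether a quarter of the weanlings are homozygous, and watch for early deaths, low weight and small eyes.
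4. Isolate islets from several homozygotes and wild-type littermates, and blot for ATF4 with and without thapsigargin. This is the decisive step, and it needs induction because resting lanes may be blank in either genotype. Subtract background, normalize for loading, and divide the induced homozygote value by the induced wild-type value. Weigh any deficit against variation among the wild types.
5. Use PERK phosphorylation to show that the drug worked. Measure a downstream transcript such as Trib3, and run RT-PCR across the first Atf4 intron. If treated wild types show no ATF4, repair the assay before interpreting anything.

With a ratio near one and healthy animals, follow your plan and verify protein loss after Cre. An intermediate ratio marks a hypomorph, so every cohort needs wild types. A ratio near zero rules out beta-cell-specific conclusions, and you should move to a validated allele or beta-cell-targeted knockdown. Your mice would remain useful as whole-body knockouts, bred from heterozygotes and compared with wild-type siblings.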